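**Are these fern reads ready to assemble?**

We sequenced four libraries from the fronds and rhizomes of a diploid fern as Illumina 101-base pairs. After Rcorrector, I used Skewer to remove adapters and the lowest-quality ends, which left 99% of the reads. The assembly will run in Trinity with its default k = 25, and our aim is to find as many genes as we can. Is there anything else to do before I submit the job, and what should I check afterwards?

**Best answer**

Your reads are ready. Cleaning this gentle becomes a problem when the assembler is SOAPdenovo-Trans at k = 25, where it can roughly halve BUSCO gene recovery. That program should get corrected, adapter-clipped reads passed through Trimmomatic's `SLIDINGWINDOW:4:15 MINLEN:30`, even at the expense of nearly a quarter of them. You are running Trinity, which, like Trans-ABySS, tolerates light trimming and usually yields slightly more genes with it. Cutting harder would give a somewhat cleaner assembly at a small cost to the completeness you want.

Carry on as follows.

1. Keep the corrected Skewer output as it is. Confirm in your quality report that the adapters are gone and that the mate files contain equal numbers of reads.

2. Submit all four libraries to Trinity together, setting the strand option if your kit was stranded. Including both tissues adds coverage and captures genes expressed in only one.

3. Assemble each library individually as well, then merge and cluster those transcripts. A pooled run can miss genes found in single libraries, while merging can leave extra redundancy. Neither route always wins.

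4. Run BUSCO in transcriptome mode on both results with the same lineage set, and weigh complete genes against duplicated ones. Bear in mind that Trinity's isoforms inflate the duplicated count.

5. Predict open reading frames and align the reads back to each assembly. As a loose guide, having around two thirds or more map is unremarkable. If mapping, complete reading frames and BUSCO recovery are all low, particularly with elevated GC content, revisit adapters and trimming before suspecting depth.

6. To confirm the choice for your fern, repeat one Trinity run with strictly trimmed reads and compare those same measures. The advantage of light trimming is small and may vary by species.

For now, submit the job with the reads you have.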